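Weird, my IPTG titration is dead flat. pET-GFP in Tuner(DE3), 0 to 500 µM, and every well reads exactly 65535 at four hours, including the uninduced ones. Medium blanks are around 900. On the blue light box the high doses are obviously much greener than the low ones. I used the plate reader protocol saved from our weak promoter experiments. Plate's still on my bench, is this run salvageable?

Very likely, yes. The value 65535 is the largest a 16-bit reading can hold, so your detector is saturated, almost certainly because the weak promoter protocol uses a high gain. The light box says the titration itself worked. The saved numbers can't be recovered, but you can reread the plate now.

Shake it to resuspend the cells, pop any bubbles and clear condensation from the lid. Then lower the gain until the brightest well reads around 40,000 to 50,000, or run automatic gain on that well, and read the whole plate at that one setting. Check a few of the upper doses when choosing it, since 500 µM may not be the brightest. Take OD600 too, subtract the new medium blanks from both measurements, and plot fluorescence per OD.

If it still saturates at low gain, shorten the integration time or dilute every well tenfold into PBS in a fresh black plate. A twofold dilution of your brightest sample should give half the blank-subtracted signal, which confirms you're in the linear range. If the low doses now sit too close to the blank, read at a second, higher gain and scale the two using wells that are in range on both.

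The catch is that this is no longer a four-hour measurement, because the cells have kept making and maturing GFP on the bench. Record the actual time. An extra hour or so should still give a useful dose response, while after a night out I'd use it only to choose doses for a repeat. If the reader is busy, put the plate in the fridge, covered.

Don't worry that the uninduced wells saturated too, since pET in a DE3 strain leaks enough to do that at high gain. Next time, include Tuner(DE3) without GFP to separate leak from autofluorescence, and save the new gain as its own protocol.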